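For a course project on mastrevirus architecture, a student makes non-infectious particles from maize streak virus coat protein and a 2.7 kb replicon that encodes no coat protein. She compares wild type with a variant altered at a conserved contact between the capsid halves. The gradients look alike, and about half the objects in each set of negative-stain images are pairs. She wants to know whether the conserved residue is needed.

**1. What would be wrong with quickly concluding that the residue is dispensable?**

That conclusion treats every pair as a geminate. With full-length DNA, a protein unable to form the interface may still produce many doubles, which are two distinct shells side by side. Matching gradients support DNA packaging, but reveal little about how the shells meet.

**2. How should she analyse the images?**

She should define criteria on wild type and score identically handled samples blind. A straight seam spanning the whole width marks a geminate (G). Two rounded outlines without it mark a double (D), and a lone shell is a single (I). She should tally ambiguous objects separately and report G/(G + D + I) and G/(G + D).

**3. What would settle her question?**

True geminates at the control frequency would show that the substitution is tolerated. Only doubles and singles, with geminates in the control, would indicate a disrupted interface. Evidence on such mutants is narrow, so her own control matters. Half-length DNA is an unreliable cross-check here because mastrevirus protein may yield no particles with it.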